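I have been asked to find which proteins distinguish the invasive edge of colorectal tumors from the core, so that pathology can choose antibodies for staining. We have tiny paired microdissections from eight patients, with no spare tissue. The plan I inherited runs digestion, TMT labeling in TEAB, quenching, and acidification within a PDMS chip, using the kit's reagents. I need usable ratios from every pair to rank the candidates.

Those ratios come from separately tagged digests flowing out into one pool, so my ranking depends on every chamber emptying properly. The kit's hydroxylamine, followed by formic acid, can darken PDMS channels and form bubbles that displace sample. I could mistake that loss for biology. I will instead bring each reaction to 50 mM Tris at pH 8, shake for an hour, and then acidify to 5% formic acid, keeping the TEAB. The evidence is only qualitative, so I will first watch for bubbles and darkening in a tissue-free run.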